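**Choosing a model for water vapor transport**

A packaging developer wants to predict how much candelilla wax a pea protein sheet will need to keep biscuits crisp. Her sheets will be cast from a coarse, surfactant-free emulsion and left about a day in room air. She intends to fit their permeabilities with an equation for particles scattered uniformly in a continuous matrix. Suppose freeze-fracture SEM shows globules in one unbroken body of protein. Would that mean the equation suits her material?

That image would not justify the equation. Vapor crosses stacked zones in series, so a layered sheet can behave differently from a uniform one with the same wax content. Pea protein films with candelilla wax can look unlayered by fracture SEM and still show three layers in stained sections under differential interference contrast (DIC).

Part of the wax probably segregates toward the air side during drying. The lowest layer could be rich in wax too, or could consist of settled protein carrying some wax. Three bands therefore should not automatically be modeled as wax, protein and wax.

The developer should establish the structure before fitting:

1. She stains the wax with Sudan Red III before emulsifying, then casts this film alongside a lipid-free control.
2. She marks each air side, sections the films in the same way, and examines them by DIC at 200×.
3. She switches to bright field and judges color where the section is evenly thick. An edge band redder than the core suggests lipid enrichment. One that is no redder points to settled protein or an edge effect, particularly if it also appears in the control.
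4. She images the air side by SEM at 1000× and the underside at 2500×, comparing several areas with the control. Porous patches above and irregular particles below can support the sections, although texture cannot identify wax.

She should follow the whole optical procedure before simplifying it. It differs from fracture SEM in dye, preparation, optics and magnification, and any of these might contribute to the disagreement.

If the stain is even through the thickness and neither face looks coated relative to the control, she can proceed with the dispersed-particle equation. If either face has a redder band, she should report probable enrichment there and evaluate a model with a separate resistance for that zone before predicting the wax requirement.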